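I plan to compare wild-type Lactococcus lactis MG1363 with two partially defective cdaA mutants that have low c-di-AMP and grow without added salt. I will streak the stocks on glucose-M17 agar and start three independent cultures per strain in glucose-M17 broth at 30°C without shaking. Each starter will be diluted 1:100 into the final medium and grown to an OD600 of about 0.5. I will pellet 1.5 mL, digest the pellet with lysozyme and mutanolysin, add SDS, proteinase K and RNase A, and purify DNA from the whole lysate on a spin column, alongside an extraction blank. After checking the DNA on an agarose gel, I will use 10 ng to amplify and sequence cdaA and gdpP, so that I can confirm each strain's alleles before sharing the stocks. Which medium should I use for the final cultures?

Low c-di-AMP loosens control over potassium and compatible solute uptake, so a rich broth that suits wild-type MG1363 can put cdaA mutants under osmotic strain. That would argue for added salt or a defined medium if these were nulls or salt-dependent strains. Mine are partially defective and grow without added salt, and all I need from them is a little DNA.

Suppressors deserve more thought, since a change that restores CdaA activity or weakens GdpP would fall in the very genes I am sequencing. However, the plates and starters will already be glucose-M17, and a 1:100 dilution harvested at an OD600 of 0.5 adds only about four or five doublings. A new mutant is very unlikely to take over in that time, and changing the last medium would not undo earlier selection. A suppressor arising in one culture should show up as disagreement among the three, while one already fixed in either gene in the stock is just what this check should find.

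The mutants may also have weaker walls and burst earlier than wild type during digestion. That could lose DNA if I spun down the digested cells and discarded the liquid, but the whole lysate goes onto the column. Any lysis in the broth would merely reduce the yield, and 1.5 mL should still give far more than 10 ng. Lysozyme with mutanolysin should open the wild type well enough, so there is no reason to weaken the walls with glycine during growth.

M17 could carry traces of DNA or PCR inhibitors from its extracts, but pelleting and column purification should leave those negligible beside the lactococcal template. The blank covers contamination from the extraction reagents, and the gel will show serious degradation. Medium effects on c-di-AMP levels or gene expression will not alter the sequence I read.

I am confident that a different medium would gain me nothing here. I will grow the final cultures in ordinary glucose-M17, the same as the starters.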